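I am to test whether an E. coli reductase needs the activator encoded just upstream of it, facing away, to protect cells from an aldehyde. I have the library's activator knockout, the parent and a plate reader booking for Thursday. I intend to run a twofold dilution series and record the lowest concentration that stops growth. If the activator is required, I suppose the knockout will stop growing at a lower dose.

Before Thursday I need the actual endpoints of this deletion. The strain's label names one gene, but with the two starts so close, the cassette could also have replaced the reductase's promoter and first codons. That would very likely kill the reductase outright and could give exactly the shift I expect. Extra wells would only repeat the ambiguity.

So I will pull the construction primers, align their homology arms to the parent, and read both strands between them for coding sequence, promoters, ribosome binding sites and activator sites. With the neighbors untouched, I can keep my booking and add an unrelated knockout bearing the same cassette.

An overlap means I record this strain as a combined disruption and delete only an internal part of the activator, keeping the intergenic stretch and sequencing the junctions. The plate would then hold both deletions, the parent, the cassette control, a reductase knockout and knockouts of any co-regulated genes. A plasmid carrying just the activator should rescue the clean deletion.

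I will do the alignment today and inoculate nothing until it is finished.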